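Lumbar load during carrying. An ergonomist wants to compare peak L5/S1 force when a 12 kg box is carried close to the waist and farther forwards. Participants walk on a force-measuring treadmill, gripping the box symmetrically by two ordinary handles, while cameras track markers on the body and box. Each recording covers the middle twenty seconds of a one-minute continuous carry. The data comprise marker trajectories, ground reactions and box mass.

Calculating hand forces from mass causes trouble when a table or shelf bears part of the weight. During pickup and placement, the calculation assigns that share to the hands, which can exaggerate spinal peaks and alter their timing. These recordings, however, begin well after pickup and end well before placement. The hands support the entire box in every frame, so the usual calculation is appropriate.

Obtain the box acceleration a from its filtered marker positions. Apply F = −(m/2)(a − g) to each hand, where m is 12 kg and g is the gravity vector. At zero acceleration, this gives about 59 N downwards per hand. Run inverse dynamics with the measured ground reactions, calculate L5/S1 force, and compare the stride peaks between carrying positions. The beginning and end of each recording are as usable as its middle.

Evidence on modelled hand forces is limited and varies between laboratories, so retain the routine quality check. Peak and root-mean-square vertical pelvis residuals should each be below 5% of the corresponding net external force value.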